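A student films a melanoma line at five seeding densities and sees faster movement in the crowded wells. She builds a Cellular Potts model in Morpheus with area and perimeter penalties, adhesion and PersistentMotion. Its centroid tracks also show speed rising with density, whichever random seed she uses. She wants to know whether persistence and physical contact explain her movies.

**1. Why is the matching curve insufficient?**

A model cell is only a set of pixels sharing a label, and size penalties do not keep them joined. Propelled cells can break up and slip through neighbours that should stop them, inflating speed in crowds. Centroids hide this, and every seed shares the flaw.

**2. What should she do first?**

She should watch dense runs with individually coloured cells, count each cell's connected pieces across periodic boundaries, and plot the fraction with multiple pieces against density. Most importantly, she should rerun all five densities with ConnectivityConstraint as the only change. Since it rejects moves, she must then check that lone cells migrate realistically, recalibrating if needed.

**3. How should she read the outcome?**

A rise that vanishes or reverses along with fragmentation is an artefact. Speed rising without longer directional persistence is a further warning. If intact cells still accelerate, she can remove ingredients one at a time to learn why. The affected parameter range is unknown, so she should try several plausible propulsion strengths and contact energies.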